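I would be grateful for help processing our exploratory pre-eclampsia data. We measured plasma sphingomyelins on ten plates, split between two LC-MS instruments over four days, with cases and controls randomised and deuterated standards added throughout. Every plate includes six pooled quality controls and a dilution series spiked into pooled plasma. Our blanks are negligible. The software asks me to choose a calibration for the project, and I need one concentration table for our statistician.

The natural first move is to combine all the standards into one curve. That would leave instrument differences and time trends in your table, because sphingomyelin response can shift even relative to a co-eluting deuterated standard. I suggest this plan instead.

1. Fit the ten series individually as R = a + bC, where R is area ratio and C is added concentration, weighting the spiked levels 1/C. Keep those with r² above 0.99 and at least six standards within 25% of nominal.
2. Assign every sample and quality control to the retained curve nearest in time on the same instrument. This is the essential step.
3. Calculate C = R/b. Do not subtract the intercept, because it contains the pool's endogenous lipid.
4. Chart slopes and quality controls by injection time, and compare precision with the single-curve result. Look for a coefficient of variation within 25%, without trends or jumps.

Smoothing on the quality controls with LOESS is another option, and this plan has not been shown to beat it.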